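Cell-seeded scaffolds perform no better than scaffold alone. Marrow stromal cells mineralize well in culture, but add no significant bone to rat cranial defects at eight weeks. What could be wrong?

My best bet is that the cells die soon after implantation, because a cranial defect is poorly vascularized and the scaffold center runs short of oxygen and glucose. Check this first by implanting labeled cells in a few rats and looking at days 1, 7 and 14. Early central loss calls for a thinner, more porous scaffold. Later loss with lymphocytic infiltration suggests rejection, which can occur between outbred rats of the same stock, so use syngeneic Fischer 344 or Lewis animals.

Next, you may be delivering too few cells. Run a DNA assay and live/dead stain on spare constructs on surgery day. Around one million cells per 8 mm scaffold is a reasonable start, and fibrin improves retention.

The cells may also be less osteogenic than they look, since 10 mM beta-glycerophosphate can produce nonspecific mineral. Use passage 3 or earlier, confirm bone sialoprotein and osteocalcin expression, and try about a week of induction. Subcutaneous implantation on HA/TCP tests whether they can make real bone.

Finally, look at your existing scans. If scaffold alone nearly bridges the defect, there is little room for improvement, so use 8 mm defects. Radiopaque scaffold can also hide a difference, which histology should reveal. Host bone along the dura could mask a small local gain too. Its share in your model is uncertain, so trace new bone separately inside the scaffold, at the edges and on the outer and dural surfaces.

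If viable, competent cells still add nothing, try low-dose BMP-2 with and without cells, keeping the dura intact throughout.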